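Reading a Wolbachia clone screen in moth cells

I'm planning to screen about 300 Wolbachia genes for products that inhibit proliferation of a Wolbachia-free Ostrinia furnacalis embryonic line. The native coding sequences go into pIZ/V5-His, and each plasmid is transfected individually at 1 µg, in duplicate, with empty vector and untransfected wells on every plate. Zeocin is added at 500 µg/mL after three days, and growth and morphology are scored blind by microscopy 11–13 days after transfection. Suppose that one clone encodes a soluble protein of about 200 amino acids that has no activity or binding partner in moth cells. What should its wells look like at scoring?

I need to work out what separates this clone from empty vector apart from protein function. Both plasmids carry the same Zeocin resistance cassette, and both sets of cells go through the same transfection and eight to ten days of selection. Transfection toxicity and the death of cells without plasmid should therefore be shared. The untransfected wells tell me whether selection worked, while empty vector is my reference for growth.

One thing that does not cancel is the cost of translating the insert. Wolbachia genes are AT-rich, and their codons may suit moth cells poorly. Could that inhibit growth by itself? It would have to tie up a substantial share of the ribosomes or particular tRNAs, enough to thin the culture visibly. Here I have one short transcript, driven by the OpIE2 promoter, among all the cell's other messages. Poor codon matching is much more likely to lower the yield of that protein than to stall translation generally, and a soluble, inert product gives me no reason to expect aggregation stress. Weak expression could hide real inhibitors elsewhere in the screen, but it would not turn this clone into one.

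Equal DNA mass also means slightly unequal plasmid numbers. Adding about 0.6 kb to a vector of roughly 3 kb gives around a sixth fewer copies per microgram. That might slightly reduce the number of resistant cells, but it is comparable to ordinary transfection variation and well short of an obvious inhibitory phenotype under the microscope.

I would expect this clone's wells to look essentially like the empty-vector wells, with surviving, proliferating cells or expanding patches of similar density and normal morphology, perhaps amid some debris from selection. The untransfected wells under Zeocin should be largely dead or arrested. The clone should score as negative for growth inhibition.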